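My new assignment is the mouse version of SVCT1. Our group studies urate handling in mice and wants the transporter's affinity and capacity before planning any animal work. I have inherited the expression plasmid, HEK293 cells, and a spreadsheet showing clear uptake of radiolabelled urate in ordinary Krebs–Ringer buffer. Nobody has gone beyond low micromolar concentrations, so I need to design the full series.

The first thing to do is compare 10 µM labelled urate at pH 7.4 and pH 10, expecting about equal uptake. Mouse SVCT1, like the human protein, keeps roughly its full urate transport activity during five minutes at pH 10. Confirming that gives me access to millimolar urate, which is hard to dissolve in neutral buffer and which I need to bend the curve.

On paper I might have dismissed the idea. About half the urate becomes dianion, and alkali sounds hard on cells, so I would have guessed that less than half the activity survives. But uptake need not track the bulk monoanion, and inhibition by acid tells me nothing about alkali. The reason for the tolerance is unknown, so I won't claim that the dianion is carried.

For the comparison, I'll prepare two Krebs–Ringer solutions with equal sodium, counting any added during titration. The alkaline one gets 20 mM CAPS. The neutral one keeps its usual buffer, since CAPS barely works there. Both go on transfected and mock cells, with a short time course to establish that five minutes is linear and a check of cell integrity.

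Dividing cellular counts per milligram per minute by counts per microlitre of medium gives clearance. After subtracting each buffer's own mock value, I'll estimate the alkaline-to-neutral ratio and its confidence interval. Existing evidence is too sparse to exclude a modest difference. A large one would send me back to reporting neutral clearance at soluble concentrations.

With a ratio close to one, I'll take the series up to 1.5 mM at pH 10, convert with v = clearance × S, and fit v = Vmax × S/(Km + S), checking that Km falls well inside my range.

I'll label both constants as pH 10 values, because the tracer comparison tests only their ratio. Physiological follow-up, including urate inhibition of ascorbate uptake as an affinity check, stays at pH 7.4.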